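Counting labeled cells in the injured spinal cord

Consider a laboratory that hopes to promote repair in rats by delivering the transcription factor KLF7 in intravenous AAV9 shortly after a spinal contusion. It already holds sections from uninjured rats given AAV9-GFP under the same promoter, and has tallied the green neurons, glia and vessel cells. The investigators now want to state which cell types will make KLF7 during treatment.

Such tallies are the end product of passage from the blood, cell entry, expression and survival. Injury changes the vessels that admit the vector, and a transcription factor can change the cells that receive it. Matching the capsid and promoter thus does not guarantee a matching distribution. A cell type that makes up a large share of reporter labeling can almost vanish with a therapeutic cargo. Support for this is narrow, coming from mouse brain, so the effect in rat cord must be measured.

The essential step is to give the KLF7 construct itself, with its label, to contused rats at the treatment dose, route and time. Add contused and uninjured reporter groups to separate the effects of cargo and injury. Collect cords near days 3 and 7 and at the endpoint, since early expression may fade. Stain for the label and KLF7 together with CD31, NeuN, GFAP, Iba1 and Olig2. Score the lesion, its border and distant cord separately, giving densities as well as percentages. Finally, test unlabeled populations for vector-derived RNA and genomes before declaring them negative.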